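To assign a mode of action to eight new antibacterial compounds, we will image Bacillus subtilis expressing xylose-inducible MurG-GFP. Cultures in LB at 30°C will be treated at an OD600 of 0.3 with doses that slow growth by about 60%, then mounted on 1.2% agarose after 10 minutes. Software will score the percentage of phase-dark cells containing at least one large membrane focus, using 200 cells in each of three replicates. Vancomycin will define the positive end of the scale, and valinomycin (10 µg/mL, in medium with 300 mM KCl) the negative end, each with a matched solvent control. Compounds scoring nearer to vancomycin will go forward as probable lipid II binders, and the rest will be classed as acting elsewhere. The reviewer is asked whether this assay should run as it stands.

Your scale works only if vancomycin produces MurG foci and valinomycin does not, so I want to think through what happens to the protein in each. Xylose-driven overexpression could create foci by itself, but your solvent controls would reveal that. Ten minutes is short enough to limit lysis, and scoring phase-dark cells removes most lysed ones, although it retains depolarized cells. Six hundred cells per condition is ample for a large difference.

With vancomycin, lipid II is sequestered and wall synthesis stalls, so redistribution of MurG is plausible. But MurG is a peripheral membrane protein that favors fluid lipid regions, and its position reports on membrane organization as well as on its substrate. That matters for your negative control. Valinomycin with 300 mM KCl collapses the membrane potential. In B. subtilis, depolarization disturbs MreB within minutes and can gather fluid lipid regions into large patches. MurG could follow those patches, giving bright foci without any drug binding lipid II. It might instead leave the membrane, but you cannot safely assume a low score.

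Then the cells go onto agarose, where oxygen can run short under the coverslip and depolarize them further. Prompt imaging and the solvent controls should cover that, so it worries me less. Finally, the software reduces each cell to whether it has one large focus, discarding differences in shape or position that might distinguish the two causes. If both controls score high, your scale collapses and assignments become largely noise. Even if they separate, a membrane-active compound among your eight could cluster MurG and go forward as a lipid II binder. Matching growth inhibition does not remove that ambiguity.

I would not run it as it stands. I am confident that foci alone are too nonspecific for this assignment, while a high valinomycin score is a substantial risk rather than a certainty. First image just the two controls and their solvents, and proceed only if they separate clearly. Then pair the screen with a membrane potential measurement such as DiSC3(5) at the same dose and time, treating compounds that both form foci and depolarize as unresolved, since some true lipid II binders also damage membranes.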